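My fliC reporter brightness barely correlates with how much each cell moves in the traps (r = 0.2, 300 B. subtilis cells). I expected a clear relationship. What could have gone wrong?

Quite possibly nothing went wrong. With 300 cells, r = 0.2 is a weak but probably real association (95% interval roughly 0.1 to 0.3), and flagellin expression is only loosely tied to movement. It mainly tells you whether a cell is in the motile, SigD-on state. Once a cell has enough flagella, more expression adds little speed, and a stable fluorescent protein reflects past expression as well as present activity. Do confirm the construct, though: B. subtilis flagellin is called hag, and an enteric fliC promoter may not report the same regulation.

Start with the scatter plot, and compare the fraction moving in each brightness quartile. If dim cells are still and bright cells vary widely, you have a threshold relationship that r describes poorly. If nearly all are bright, you may have too little range, especially if loading selected swimmers and excluded the nonmotile chains.

The next possibility is an unrepresentative movement score. In cell-sized traps, a capable swimmer can alternate between vigorous motion and long slow spells, so a short video may catch only one state and weaken the correlation. To see whether yours do, record the same 50 cells twice for at least 60 s, a few minutes apart, and plot each cell's score in sliding 5 s windows. If cells switch, record longer and compare brightness separately with time spent slow and with movement during active spells, keeping cells that stay slow as their own group. If the two recordings still correlate poorly, average several or use larger chambers. For fluorescence, subtract local background, correct uneven illumination and use mean intensity per cell, so that length does not confound it.

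Many bright cells that stay motionless throughout would point to sticking, oxygen shortage or light damage. B. subtilis slows quickly without oxygen, so see whether fresh aerated medium revives them. Passivate with about 0.1% BSA, load gently to spare the flagella, and record movement under red light before taking any fluorescence images.

For the next run, include a nonmotile motAB or hag mutant to define your movement floor, and repeat on three separate cultures. If both measurements are repeatable and the correlation stays weak, report that as the result. To test whether flagellar number matters, stain the filaments directly with a maleimide dye in a cysteine-substituted Hag strain.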